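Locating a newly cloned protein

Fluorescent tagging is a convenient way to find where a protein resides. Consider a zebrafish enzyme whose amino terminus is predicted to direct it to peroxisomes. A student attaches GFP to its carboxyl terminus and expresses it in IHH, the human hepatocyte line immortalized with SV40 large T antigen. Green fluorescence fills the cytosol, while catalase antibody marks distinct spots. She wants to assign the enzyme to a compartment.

An amino-terminal peroxisomal signal suggests the PTS2 pathway, and IHH cells lack its receptor, PEX7. Even a genuine PTS2 protein stays cytosolic in this host. Catalase travels by the PTS1 pathway, so its spots cannot validate the experiment.

Express the fusion again in HepG2 cells or control skin fibroblasts. In parallel wells, confirm that thiolase or a known PTS2-GFP reporter forms puncta. Then score the fusion for overlap with catalase. Diffuse fluorescence argues against targeting only when that positive control works.

The defect is documented in a single IHH stock. To check another, look for diffuse PTS2-GFP that becomes punctate three days after co-transfection with PEX7.

Host choice also governs functional follow-up. IHH cells perform β-oxidation normally but have little phytanic acid α-oxidation and few plasmalogens. Either replacement host serves for α-oxidation. For ether lipids, choose fibroblasts, and accept HepG2 only after measuring it against them, since its plasmalogen content can be very low.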